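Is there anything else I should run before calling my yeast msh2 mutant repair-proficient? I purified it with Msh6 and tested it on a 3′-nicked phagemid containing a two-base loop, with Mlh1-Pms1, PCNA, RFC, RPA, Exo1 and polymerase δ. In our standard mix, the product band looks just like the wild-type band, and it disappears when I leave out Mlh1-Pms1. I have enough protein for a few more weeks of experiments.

Repeat mutant and wild type at 100 and 140 mM total KCl, and measure nicking at both concentrations too. The lower salt can make a poor activator of Mlh1-Pms1 look entirely normal. Repair under those conditions still goes through the endonuclease, so your omission control would look the same either way.

Take the word "total" seriously, since all those protein stocks can add tens of millimolar. Work out Σ(stock salt × volume pipetted)/reaction volume for each stage, and compensate so that paired tubes match.

For nicking, drop Exo1, RPA and polymerase δ, incubate for thirty minutes, and probe the nicked strand from a denaturing gel. Do everything at least three times. Subtract background from both signals, then divide mutant by wild type at each salt. If that fraction shrinks at 140 mM, your mutant has a salt-sensitive defect.

There is too little evidence to treat 140 mM as a universal cutoff, so back off until wild type retains full activity. If the mutant passes throughout, check its mutation rate in yeast before calling it proficient.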